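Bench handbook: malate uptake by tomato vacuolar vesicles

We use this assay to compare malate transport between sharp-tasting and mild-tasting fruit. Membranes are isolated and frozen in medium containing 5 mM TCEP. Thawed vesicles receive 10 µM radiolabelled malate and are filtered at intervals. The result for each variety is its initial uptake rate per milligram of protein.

People usually keep the isolation reductant in the assay, but TCEP's three carboxylates might mimic malate's two despite its size, leaving every variety near background.

1. Wash vesicles into TCEP-free medium, because carryover counts too.
2. If reductant is needed, choose β-mercaptoethanol, which lacks carboxylates, or at most 0.5 mM TCEP.
3. Titrate every millimolar polycarboxylate against additive-free and vesicle-free controls at matched pH and cation levels, because the evidence comes from just one bacterial transporter.
4. Accept only concentrations that preserve the initial rate, so that differences reflect the fruit.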